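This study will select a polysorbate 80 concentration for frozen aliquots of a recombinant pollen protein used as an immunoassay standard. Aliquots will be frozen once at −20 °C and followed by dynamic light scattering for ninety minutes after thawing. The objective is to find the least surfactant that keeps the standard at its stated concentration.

Post-thaw scattering comes mainly from the largest particles present, so aggregates that form during freezing and then stop growing give a constant signal, however much protein they contain. This can conceal almost complete loss of glutamate dehydrogenase in phosphate, which is reason to measure recovery of our standard directly.

The primary outcome will therefore be the precipitated fraction, 1 − A/A₀. Here A is the supernatant absorbance at 280 nm after thawing and centrifugation, and A₀ comes from an identically formulated aliquot that is never frozen. Each will be read against its own formulation blank.

We will test 0, 0.05, 0.2, 0.4 and 0.8 mM polysorbate 80, making sure that the series includes any dose found to flatten the trace. Roughly 0.2–0.8 mM reduces loss of some vaccine proteins, and the far higher ranges used for sugars do not apply to polysorbates.

Scattering will describe aggregate growth only. We will adopt the lowest concentration that prevents precipitation, and confirm the recovered standard's size and immunoassay response before release.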